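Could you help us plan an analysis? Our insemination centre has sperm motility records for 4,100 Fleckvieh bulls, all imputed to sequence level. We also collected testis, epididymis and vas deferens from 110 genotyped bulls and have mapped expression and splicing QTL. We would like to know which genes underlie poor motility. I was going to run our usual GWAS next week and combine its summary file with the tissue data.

Your usual GWAS is presumably additive, while male fertility loci within a breed may well be recessive. At allele frequency q, additive coding captures only around 2q/(1+q) of a fully recessive chi-square signal, so whole loci could go unnoticed. Plan to carry recessive statistics right through to the gene tests.

Start by fitting a mixed model with a genomic relationship matrix under three codings of reference homozygote, heterozygote and alternate homozygote: 0/1/2, 1/0/0 and 0/0/1. Drop tests with minor allele or tested homozygote frequencies below about 0.5%. For each variant, select the recessive coding with the lower P value, and invert 1/0/0 effect signs to orient them to the alternate allele.

Next, compare the scans. If recessive peaks stand higher, give the complete recessive statistics to both S-PrediXcan and colocalization, reserving additive ones for loci they describe better. Train your prediction models on dosage as normal. That may look incompatible, but a haplotype can alter splicing in carriers and reduce motility only in homozygotes.

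Run S-PrediXcan for splicing and expression, with one Bonferroni correction for intron clusters and another for genes. It calculates Z = Σ w·z·σ(variant)/σ(prediction), where w denotes dosage weights and σ standard deviations. Your recessive evidence enters through the GWAS z-scores, z. A linear regression of motility on predicted expression would lose that advantage.

Then run coloc.abf across ±5 Mb around each peak with P < 5×10⁻⁸, retaining significant genes with PP.H4 above 0.8. Use all three tissues, since a real mechanism may fail to colocalize in one. Condition on the top colocalized variant to see that the peak collapses, and plot motility and the molecular phenotype by genotype.

This approach rests on limited evidence, and picking the better coding makes P values optimistic. Check off-peak inflation and never waive colocalization. Some loci may yield several inseparable genes, and others none.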